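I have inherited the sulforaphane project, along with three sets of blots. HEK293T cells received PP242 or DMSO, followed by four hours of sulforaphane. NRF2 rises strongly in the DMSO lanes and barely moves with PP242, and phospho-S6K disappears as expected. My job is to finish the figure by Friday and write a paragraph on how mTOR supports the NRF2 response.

Blots like these arise whether PP242 stops NRF2 through mTOR or through something else it hits, since phospho-S6K vanishes either way. I could argue that a short-lived protein needs mTORC1-driven translation, but that doesn't follow. In HEK293T cells, PP242 can prevent induction that survives Torin1, rapamycin and starvation, which suggests an off-target action. That evidence is slim and labs disagree, so I need to check with sulforaphane.

I'll run vehicle, PP242, 250 nM Torin1, 100 nM rapamycin and serum/amino acid withdrawal, each with and without activator, at constant oxygen. Torin1 matters most because it is a chemically distinct active-site inhibitor, whereas rapamycin spares much 4E-BP1 phosphorylation. I'll titrate Torin1 and PP242 to equal suppression of phospho-S6K and phospho-4E-BP1. Then I'll subtract unstimulated from stimulated loading-normalized NRF2 and test each difference against vehicle's.

If PP242 alone blocks induction, I'll write "probably off-target." If Torin1 does too, mTOR deserves genetic testing. For Friday, I can only say that PP242 prevented induction, possibly independently of mTOR.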